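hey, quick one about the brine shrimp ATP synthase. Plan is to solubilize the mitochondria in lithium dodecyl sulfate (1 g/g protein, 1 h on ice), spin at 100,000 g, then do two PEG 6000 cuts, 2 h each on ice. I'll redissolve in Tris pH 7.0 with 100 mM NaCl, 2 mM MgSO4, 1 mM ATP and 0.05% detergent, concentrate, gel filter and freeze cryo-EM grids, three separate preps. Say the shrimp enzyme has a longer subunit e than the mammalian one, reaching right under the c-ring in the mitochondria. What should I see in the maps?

Let's follow subunit e from the membrane to the grid. It starts as a small, single-pass protein held beside subunits g and b, with its tail reaching under the c-ring. To see that arrangement, we need the noncovalent contacts across the membrane domain to survive extraction.

Our first step adds lithium dodecyl sulfate, which has the same denaturing anion as SDS. The lithium keeps it soluble on ice, so chilling won't remove it. Could the dose be low enough to spare the enzyme? Cold and membrane lipids offer some protection, and a few robust complexes tolerate brief exposure. But 1 g/g is close to the roughly 1.4 g/g that fully coats denatured protein, and we leave it for an hour. Subunits e and g are among the easiest to lose even in much milder detergents. We should expect them to leave, the lipid at the c-ring to be disturbed, and most of the remaining enzyme to come apart.

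Next, the spin leaves those detergent-coated pieces in the supernatant, so protein recovery may look encouraging. The PEG cuts then collect some fragments and aggregates, and gel filtration separates free e from anything large. Magnesium and ATP won't rebuild the complex, even if the final 0.05% detergent is a mild one. All three preps would suffer the same loss.

So we most likely get no interpretable map of intact ATP synthase, just aggregates, small particles and perhaps some subcomplexes. Missing density under the c-ring would tell us nothing about the length of e. We should extract with digitonin, GDN or lauryl maltose neopentyl glycol, keep a mild detergent throughout, and check assembly by native PAGE and retention of e by mass spectrometry before freezing. Then we can expect to see the longer e reaching beneath the ring, provided its tip is ordered.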